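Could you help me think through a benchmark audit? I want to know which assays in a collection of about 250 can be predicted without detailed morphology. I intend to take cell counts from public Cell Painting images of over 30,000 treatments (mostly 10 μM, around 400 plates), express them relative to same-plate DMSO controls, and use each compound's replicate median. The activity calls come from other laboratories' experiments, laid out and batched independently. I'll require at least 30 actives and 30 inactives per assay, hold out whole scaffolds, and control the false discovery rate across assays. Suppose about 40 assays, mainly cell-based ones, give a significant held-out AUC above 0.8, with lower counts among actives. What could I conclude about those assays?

Cell count summarises how much a compound kills, detaches or slows cells, and many cell-based assays respond to those same effects. Counts also drift with seeding and handling, so I would ask whether actives could simply be sitting on sparse plates. That would require plate differences to survive your DMSO normalisation and replicate medians, and then to line up with activity calls made in independently arranged experiments. Any remainder should mostly add noise, and is very unlikely to produce AUCs above 0.8 across 40 assays.

You could therefore conclude that about 16% of the collection is well predicted by cell count alone, even for unseen scaffolds, with actives tending to reduce cell number at around 10 μM. Those assays probably reflect cytotoxicity or growth inhibition to a substantial degree, which in some cases will be the intended biology. Good performance on them is not by itself evidence that a model uses detailed morphology. Flag them in the benchmark, report the cell-count AUC as the baseline, and credit richer profiles only for what they add.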